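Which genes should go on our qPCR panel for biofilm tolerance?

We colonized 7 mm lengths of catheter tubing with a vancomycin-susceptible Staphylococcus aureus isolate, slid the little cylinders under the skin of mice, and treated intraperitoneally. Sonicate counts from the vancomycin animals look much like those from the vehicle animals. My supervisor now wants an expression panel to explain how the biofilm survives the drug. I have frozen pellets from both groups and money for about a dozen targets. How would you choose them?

Hold off on primers until you know that vancomycin reached those cells. Your cylinders had no flow through them, and under the skin they become stoppered with tissue and immune cells. This probably hinders drug entry, while sonication recovers the occupants regardless. Similar counts can therefore arise without tolerance, and your panel might describe bacteria that were barely exposed.

Test that first by running whole and opened tubing, each with vehicle and vancomycin.

1. Prepare equal 7 mm lengths. For the opened groups, slice them longitudinally before they meet bacteria, exposing every channel.
2. Give all pieces an overnight serum coat, followed by 90 minutes at 37°C with about 10⁶ cells/mL and a rinse. Check adhesion by plating spares.
3. Seat the opened pieces hollow side down on the tissue beneath. This contact is the purpose of the cut, so make sure none has turned over or ridden onto a neighbor, in controls too.
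4. Wait until untreated counts are steady. Three days is an estimate from mice given dexamethasone, so verify it in yours. Harvest a baseline group then, to separate killing from inhibition.
5. Give vehicle or vancomycin at 55 mg/kg intraperitoneally, twice daily for five days.
6. Log plugging and orientation at harvest, then sonicate and plate. Using each mouse's average log10 CFU, calculate mean vehicle minus mean treated separately for each shape. Repeat independently.

The evidence behind opening the tubing is modest and the gain is unpredictable, which is why your own comparison matters.

If only the opened pieces respond, poor access is the likely explanation, and the frozen pellets are a weak basis for a tolerance study. If neither responds, tolerance becomes more plausible once you have checked dosing and culture purity. Candida albicans, for example, can protect S. aureus even on opened pieces. Choose targets at that point, and measure them in fresh samples from opened implants.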